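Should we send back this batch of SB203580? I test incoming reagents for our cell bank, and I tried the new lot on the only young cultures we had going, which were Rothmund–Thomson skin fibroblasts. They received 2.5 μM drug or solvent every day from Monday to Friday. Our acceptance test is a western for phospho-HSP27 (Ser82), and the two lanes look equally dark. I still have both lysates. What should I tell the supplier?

**Best answer:** That band arises when p38 activates MK2 and MK2 phosphorylates HSP27, but other kinases can reach Ser82 too. In Rothmund–Thomson fibroblasts it can survive p38 blockade, so hold off complaining.

Rerun both lysates for total MK2, p38's direct substrate, resolving 45–50 kDa well. The solvent lane needs to show a doublet, or the test is inconclusive. If the drug removes the upper, activated band and leaves the lower one, your lot works. If that band persists, investigate the lot and dosing. Evidence for this HSP27 behavior is limited, so let your own MK2 blot decide.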